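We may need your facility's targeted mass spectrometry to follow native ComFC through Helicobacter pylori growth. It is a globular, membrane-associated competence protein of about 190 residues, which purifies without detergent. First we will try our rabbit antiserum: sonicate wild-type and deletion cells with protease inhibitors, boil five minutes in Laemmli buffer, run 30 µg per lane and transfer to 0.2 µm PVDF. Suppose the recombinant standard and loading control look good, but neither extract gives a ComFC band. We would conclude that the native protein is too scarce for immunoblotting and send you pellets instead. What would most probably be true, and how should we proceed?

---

A blank wild-type lane could mean scarcity, since competence proteins need not be abundant. Still, 30 µg of extract would contain about 3 ng of a protein making up just 0.01% of the total, which a good antiserum can often detect. I want to know what else could remove the band.

A protein of roughly 22 kDa should be retained on 0.2 µm PVDF, and a good recombinant signal makes failed transfer or failed recognition unlikely. Protease inhibitors make wholesale degradation less likely too. ComFC could be discarded with membranes, but no clearing spin is described. However, the standard only shows how pure ComFC behaves, and the loading control reports on a different protein. Neither shows that ComFC in a lysate reaches its position in the gel.

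That leaves boiling, which is meant to unfold a protein and leave it dissolved in SDS. It works for most soluble proteins, but some membrane proteins aggregate instead and stay in the well. The familiar cases have several transmembrane helices, so a globular protein that purifies without detergent looks exempt. Yet that solubility describes the folded, isolated protein. Native ComFC associates with membranes and would unfold among lipids and hydrophobic proteins, with which it could aggregate even while the pure standard runs perfectly.

I would therefore not accept scarcity from this result. My leading suspicion, held with only moderate confidence, is that detectable ComFC is present and is being lost on heating. Before sending pellets, I would split uncleared wild-type and deletion lysates in reducing Laemmli buffer, boil one half, hold the other at room temperature for about twenty minutes, and blot them together. I would include deletion lysate spiked with a few nanograms of recombinant protein to establish sensitivity in extract. If a band specific to the wild type appears without boiling, follow growth by immunoblotting that way. If it remains absent while the spike is visible, targeted mass spectrometry is justified.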